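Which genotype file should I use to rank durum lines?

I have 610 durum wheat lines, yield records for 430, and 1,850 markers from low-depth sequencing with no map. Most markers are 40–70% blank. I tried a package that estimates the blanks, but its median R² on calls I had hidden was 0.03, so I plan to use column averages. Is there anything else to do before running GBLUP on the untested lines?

Best answer: Let yield prediction choose the file. Your R² measures recovery of single calls, whereas GBLUP pools relationship information across markers, where faint signals may add up. Averages drag lines toward the population center. Multivariate imputation tends to gain most when gaps are heavy, which is also when its R² looks worst.

Keep markers up to about 70% missing, and try random forest regression on all 610 lines, leaving yield out. Begin with means. From the least to the most incomplete marker, fit 100 trees to its observed calls using the other markers, and replace its blanks with unrounded predictions. After each pass, calculate sum((new − old)²)/sum(new²). At the first increase, take the preceding matrix. Otherwise, stop at ten passes.

Now run GBLUP on this file and the mean-filled file with identical, repeated folds. Compare correlations between predicted and observed yield, both overall and within subpopulations, and use the winner. The gain could be worthwhile or absent in your material, and a win does not make individual filled calls trustworthy.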